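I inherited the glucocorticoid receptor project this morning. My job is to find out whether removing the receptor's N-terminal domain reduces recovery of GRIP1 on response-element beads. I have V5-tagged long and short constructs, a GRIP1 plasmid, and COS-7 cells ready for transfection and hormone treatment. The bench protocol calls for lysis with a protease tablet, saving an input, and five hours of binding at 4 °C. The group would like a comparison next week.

What could give me a faint GRIP1 band apart from weak binding? My biggest worry is that the short receptor could be degraded on the rotator while the long one survives. The tablet barely touches the proteasome, and my input would be taken too early to reveal anything.

I will put fresh MG-132 into every lysate and binding buffer, controls included, at 20 µg/mL. That means 2 µL of a 10 mg/mL stock per milliliter, on top of the tablet. I am borrowing a poorly documented dose from truncated Oct4, so I need a DMSO comparison first. I will blot complete slurry at zero and five hours, looking for end-to-start ratios near one for both receptors and GRIP1. If they fall short, I will cut the binding time.

I also need a palindromic element that supports the receptor dimer and GRIP1 recruitment. Finally, either receptor might shift GRIP1 expression. I will compare bound-to-input GRIP1 ratios, minus the GRIP1-only ratio, at similar receptor recovery. If the inputs are far apart, I will supply equal amounts of separately expressed GRIP1.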